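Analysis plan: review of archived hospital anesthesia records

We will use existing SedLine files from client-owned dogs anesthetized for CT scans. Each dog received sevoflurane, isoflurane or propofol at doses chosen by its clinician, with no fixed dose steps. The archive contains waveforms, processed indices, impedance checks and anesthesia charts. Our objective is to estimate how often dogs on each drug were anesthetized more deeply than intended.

A quick tally of low-artifact epochs could undercount deep anesthesia and misrank the drugs, because SedLine sometimes treats heavy suppression as artifact in immobile dogs. At peak suppression, artifact may exceed awake levels under sevoflurane yet remain below them under isoflurane and propofol. This pattern is unexplained and weakly established.

We will therefore judge depth from waveforms, suppression ratio and muscle activity, even where artifact is low. Flagged, nearly flat epochs with little muscle activity and acceptable impedance will count as probable suppression. Each drug's estimate will be reported with and without flagged epochs.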